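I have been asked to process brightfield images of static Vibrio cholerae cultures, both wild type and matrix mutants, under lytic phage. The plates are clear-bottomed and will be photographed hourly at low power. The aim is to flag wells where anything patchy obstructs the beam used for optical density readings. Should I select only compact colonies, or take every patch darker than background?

Taking every dark patch means accepting objects without knowing their makeup, which normally inflates the thing being measured. Here I can even name the extras. After lysis, matrix mutants can form large aggregates without matrix. In a biofilm comparison these would conceal the defect, and I would use an infected matrix-null strain to learn what to exclude.

That error requires me to call the patches biofilm, though, and I am only asking whether something lies in the beam. The aggregates may well appear, and they obstruct light whatever holds them together. Selecting compact colonies would let affected wells through.

I'll take the second route, with one background threshold and every patch included, and flag each well from the first frame in which a patch enters the beam's path.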